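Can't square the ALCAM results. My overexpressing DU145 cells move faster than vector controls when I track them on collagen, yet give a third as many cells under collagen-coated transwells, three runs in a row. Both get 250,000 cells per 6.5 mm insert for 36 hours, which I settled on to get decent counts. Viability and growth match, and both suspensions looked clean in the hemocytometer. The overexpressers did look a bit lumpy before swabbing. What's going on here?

My best bet is that the overexpressers are sticking to each other on top of the membrane. ALCAM mediates cell-cell adhesion, and 250,000 cells more than cover a 0.33 cm² insert, with 36 hours to aggregate. A clean suspension can still clump after seeding, which fits the lumps you saw. Sparse cells tracked on collagen rarely meet, so both results could be real.

I'd run both lines at 20,000 cells alongside your current density, in triplicate, trying 4, 8 and 16 hours. Photograph the tops before swabbing, and stain a spare insert unswabbed. Take the earliest countable time at which both sparse lines are still mostly single cells, and compare the overexpresser-to-vector ratio between densities. If the gap shrinks or reverses as the lumps disappear, crowding is your likely explanation. Report both, with the sparse result as the better measure of individual motility. To keep counts usable, starve overnight, seed in serum-free medium with 0.1% BSA over 10% FBS, coat both membrane faces, and count DAPI-stained nuclei across the whole underside. Add inserts before adding cells or time.

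If the deficit persists with well-separated cells, the next candidate is poorer chemotaxis, since faster cells don't necessarily steer better. Compare serum below only with equal serum on both sides, and check your existing tracks for persistence. If both lines respond to the gradient by a similar factor but the overexpressers still cross less, suspect difficulty getting through the coating or pores. Try a thin collagen coat, around 10 µg/mL, if yours is currently a gel.

To confirm the adhesion effect, compare the lines in hanging drops overnight and see which aggregates better resist gentle pipetting. You could also track a few labelled cells within a confluent layer of their own line. If the speed advantage vanishes there, you have good evidence that ALCAM's effect on movement depends on cell contact.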